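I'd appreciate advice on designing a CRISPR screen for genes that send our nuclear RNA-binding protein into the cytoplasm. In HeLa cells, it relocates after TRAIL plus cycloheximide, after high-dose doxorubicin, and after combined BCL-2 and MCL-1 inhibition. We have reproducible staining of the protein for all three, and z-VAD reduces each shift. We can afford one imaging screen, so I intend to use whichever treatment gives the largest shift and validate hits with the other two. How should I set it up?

Your choice of treatment determines what the screen can find. The largest shift might reflect wholesale escape from dying nuclei, in which case your hits would mostly be general death genes. Validation across treatments could then favor those genes and discard a real regulator. The z-VAD effect cannot settle this, since blocking death may also block leakage.

1. Pick a soluble nuclear paralog close to your protein in size. If it probably shares the regulation, substitute an unrelated soluble nuclear protein. Do not rely on histones or lamins, which can remain behind regardless.

2. Before ordering the library, stain both proteins under all three treatments in your HeLa line, using the same labeling method and times, including times before rupture. This matters most, because selectivity with one drug regimen does not transfer to another.

3. Calculate integrated cytoplasmic intensity divided by cytoplasmic plus nuclear intensity, after background subtraction. Compare changes with untreated replicate variation, and verify them by blotting endogenous proteins in cell fractions.

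4. Classify the treatments individually. Screen with one that moves your protein while sparing the comparator, even if its shift is smaller. A treatment that moves both should not be used to reject hits, nor should one whose specificity is untested. If none is selective, reconsider the screen.

5. Test the ingredients of a selective cocktail singly, then probe the suggested pathway with inhibitors and knockouts. Keep both stains in the screen and record viability, so that you can recognize guides that merely prevent death.

6. Ask separately whether relocation matters. Deplete your protein under each treatment, measure death, and try rescue with a cytoplasm-restricted mutant. Include nonspecific conditions, since protein released that way can still act.

One comparator supports only a limited claim. If both proteins move, you would still need a direct test, such as an inert nuclear reporter, to call it leakage.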